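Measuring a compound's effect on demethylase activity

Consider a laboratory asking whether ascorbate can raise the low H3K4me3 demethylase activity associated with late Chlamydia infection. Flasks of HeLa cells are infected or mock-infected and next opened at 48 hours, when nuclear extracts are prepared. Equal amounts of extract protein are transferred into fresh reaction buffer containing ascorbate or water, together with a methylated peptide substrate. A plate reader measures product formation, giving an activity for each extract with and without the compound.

This design calls for an ordinary paired comparison. Subtract the no-extract blank for each buffer, confirm that product accumulates linearly with time, and express activity per unit of protein. Compare ascorbate with water within each extract, and then ask whether the change differs between infected and mock-infected preparations. Independent infections serve as the replicates.

More controls would be needed if the compound had been delivered to living cultures by renewing their medium midway through infection. Feeding at that stage partly suppresses later histone hypermethylation, even in vehicle wells, and only undisturbed cultures show how much has been lost. In that setting, adding stock to the existing medium is preferable.

These flasks, however, reached harvest without being fed, and the compound first meets the material in the assay plate. The infection has already had its full effect, and both halves of each pair come from the same culture. Additional flasks to measure a feeding effect would answer no question raised by this experiment. The water control is the appropriate reference, and the result describes ascorbate's action on extracts under the assay conditions.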